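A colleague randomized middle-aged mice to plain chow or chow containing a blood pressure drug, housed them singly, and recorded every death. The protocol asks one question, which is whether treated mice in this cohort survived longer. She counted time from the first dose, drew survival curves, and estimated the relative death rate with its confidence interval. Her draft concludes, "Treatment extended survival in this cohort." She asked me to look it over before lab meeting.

Her analysis is the right one, and she can go ahead.

Lifespan reports run into trouble when they divide a benefit between the baseline and slope of a Gompertz hazard, h(t) = a·exp(bt), and then announce whether the drug slows aging. Those two estimates compensate for each other, so a shift in the timing of deaths can change the verdict in the next cohort. Such a claim needs independent replication, however significant it looks.

Her protocol asks only whether these mice survived longer, and her conclusion goes no further. Nothing is being divided between two parameters, so that instability does not touch her answer.

I would therefore review it in the ordinary way. Both clocks correctly start at dosing. She should confirm that mice removed for unrelated reasons are censored, show the Kaplan–Meier curves with numbers at risk, and report the hazard ratio and interval from `coxph(Surv(t, event) ~ drug, data = d)`. After the usual proportional hazards check with `cox.zph`, her sentence stands if the curves and interval support it.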